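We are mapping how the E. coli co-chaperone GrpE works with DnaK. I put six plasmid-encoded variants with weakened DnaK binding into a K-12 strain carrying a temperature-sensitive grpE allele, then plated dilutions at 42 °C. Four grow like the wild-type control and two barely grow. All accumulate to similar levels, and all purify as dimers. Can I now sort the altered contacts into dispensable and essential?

Neither label is safe until you remove the chromosomal GrpE, which may survive heating. It could form mixed dimers that prop up your four apparent successes. It could also occupy DnaK and shut out the other two, understating their function at 42 °C despite equal expression.

1. Delete chromosomal grpE while covering it with a counterselectable plasmid, then exchange that plasmid for each existing construct.
2. Verify loss of the covering protein with a blot that tells it from the variants.
3. Include wild type, empty vector and, ideally, a partly defective variant that binds DnaK normally.
4. Score growth and any activity assay at 30 °C and 42 °C, comparing hosts at the same temperature.

A variant that now fails was probably being helped by the resident protein. If only weak binders improve, suspect competition, and restore the temperature-sensitive protein to see whether poor growth returns. Failure in both hosts is the variant's own defect.

Reports conflict across proteins, so let this comparison decide whether GrpE shows either effect.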